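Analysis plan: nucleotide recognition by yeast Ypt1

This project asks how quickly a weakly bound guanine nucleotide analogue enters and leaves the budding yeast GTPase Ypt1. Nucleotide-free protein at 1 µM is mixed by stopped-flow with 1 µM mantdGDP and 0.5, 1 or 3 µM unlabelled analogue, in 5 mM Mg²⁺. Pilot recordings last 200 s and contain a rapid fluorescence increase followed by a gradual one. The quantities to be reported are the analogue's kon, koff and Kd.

The gradual increase will not be assigned to analogue release until Ypt1 has been examined with probe alone. Protein that slowly becomes able to bind produces a similar signal, and ignoring it should inflate the analogue's on-rate. Such a pool is inferred for KRas, but its presence in Ypt1 must be tested.

Model choice. For each preparation, we will record 200 s without analogue and fit one-step binding by numerical integration. A rise beyond the predicted hyperbolic tail will justify adding a reversible conversion between non-binding and competent protein. A good double-exponential fit will not count as evidence.

Estimation. All recordings, including the control, will share rate constants for probe binding, analogue binding and any conversion. The competent fraction will start at ka/(ka + kb), where ka leads into that state and kb out of it. Fluorescence will be linear in bound probe, whose off-rate will be measured separately and fixed. Kd will be calculated as koff/kon.

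Acceptance. A single parameter set must describe every recording. We will also substitute tightly bound GDP for the analogue, since a slow phase that persists then cannot be replacement.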